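Nerves in a mouse's tongue are wrapped in Schwann cells that contain Aldh1l1, better known as an astrocyte marker. Gene deletion driven by Aldh1l1-CreERT2 therefore reaches nerves presumed untouched, and their effects may be ascribed to other glia.

In digested placenta, beads against HLA-G collect the desired trophoblast cells along with fragments of the organ's outer layer. These stain weakly for HLA-G, although they may also be physically trapped, and their RNA inflates hormone readings. In both cases, selection by one marker is mistaken for identity.

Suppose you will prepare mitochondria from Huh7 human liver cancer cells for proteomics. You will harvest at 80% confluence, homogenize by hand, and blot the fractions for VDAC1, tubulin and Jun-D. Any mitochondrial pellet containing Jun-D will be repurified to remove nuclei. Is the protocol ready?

The decision hangs on one identifier, and whatever else bears it will be scored under the wrong name.

| Marker | Taken to mean | May also report |
|---|---|---|
| Aldh1l1 | Astrocytes | Schwann cells |
| HLA-G | Desired trophoblasts | Outer-layer fragments |
| Jun-D | Nuclei | Mitochondria |

Contamination would be overstated. Placental fragments can be picked out, but here the second source would be your sample itself, so repurifying would only cost material.

Jun-D and c-Jun reside in mitochondria in some human cells, including HepG2. Huh7 may or may not behave alike, so Jun-D alone cannot establish contamination. Add histone H3, loading 15–20 µg per lane and transferring to a 0.2 µm membrane. Provided nuclear H3 is strong, accept a VDAC1-rich, tubulin-poor fraction with barely any H3, even if Jun-D is present. Repeat the low-speed spin only when H3 is clearly visible.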